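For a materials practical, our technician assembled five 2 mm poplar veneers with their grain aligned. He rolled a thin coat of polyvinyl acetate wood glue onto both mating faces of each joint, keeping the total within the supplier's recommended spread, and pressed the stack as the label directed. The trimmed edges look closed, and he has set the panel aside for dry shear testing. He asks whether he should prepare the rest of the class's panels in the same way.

Dry shear data come from loading a glued specimen along its joint until it breaks, then dividing the peak force by the sheared area. They reflect the wood, the adhesive and the way the joint was made, so the spreading procedure deserves a look.

Coating both mating faces is a concern when citric acid is the only binder. In that process the wood's own polymers act as the adhesive, and poplar can delaminate severely when two equally treated faces meet. Each joint is therefore made from one treated and one untreated surface.

This technician used polyvinyl acetate. It supplies its own polymer, which forms a film as water leaves the glue line. Spreading it thinly on both faces is normal practice and helps wet both surfaces. His total spread is also correct, so he should carry on as follows.

1. Select smooth, clean veneers whose moisture content falls within the supplier's range.
2. Multiply the recommended spread per glue line by the joint area, and weigh out that amount for each of the four joints.
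3. Roll about half onto each mating face, leaving the two outside surfaces of the panel clean.
4. Assemble the plies with parallel grain within the stated open time.
5. Press evenly at the pressure and temperature on the label, for the full recommended time.
6. Let the glue reach full strength, and condition all panels in the same room.
7. Trim the edges, look for gaps and cut several shear specimens from each panel.
8. Divide each failure load in newtons by the sheared area in square millimetres, and note whether the wood or the glue gave way.

Provided the first panel meets the practical's strength requirement, his procedure needs no change.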